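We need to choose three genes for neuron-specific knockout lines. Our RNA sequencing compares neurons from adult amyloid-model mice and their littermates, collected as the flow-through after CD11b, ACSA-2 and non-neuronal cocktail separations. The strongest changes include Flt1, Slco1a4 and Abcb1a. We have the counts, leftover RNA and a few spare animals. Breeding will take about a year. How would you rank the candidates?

First establish that neurons produced those reads. All three genes are strongly expressed in brain endothelium. Your flow-through holds every cell that escaped labeling, and although the cocktail can yield 90% neurons or better, it can also let endothelial cells or oligodendrocytes through. Unequal carryover looks like differential expression, so ranking by fold change could cost you a year deleting genes in the wrong cells.

Start with the leftover RNA. Run RT-qPCR for Pecam1 and Cldn5 relative to Map2 and Tubb3, adding Olig2, Aif1 and Gfap for glia and Kcnj8 and Rgs5 for pericytes. Put on hold any candidate that tracks a contaminant across samples. If the fractions are contaminated, pilot a new isolation:

1. Prepare ice-cold DPBS with calcium, magnesium and 0.5% BSA. If Olig2 was prominent, try an anti-O4 MicroBead depletion first.
2. Centrifuge the glia-depleted cells for 10 minutes at 300 × g and 4°C, then suspend them in 80 µL.
3. Label with 20 µL of cocktail for 5 minutes at 2–8°C.
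4. Go straight to 20 µL of anti-biotin MicroBeads, plus 10 µL of CD31 MicroBeads if endothelial markers were high. Allow 12 minutes at 2–8°C.
5. Dilute to 500 µL, pass through a rinsed LS column on the magnet, and save the unbound cells with two 1 mL washes.

Other groups' outcomes are mixed, and the CD31 benefit is not well quantified, so run half the pilot suspension without those beads. Each cycle gained in Ct(Cldn5) − Ct(Map2) means roughly half as much relative endothelial signal. Titrate if necessary, watching neuronal losses, and recheck pericytes, which these beads do not target.

Measure yield before resequencing, since you may recover only tens of thousands of cells. Below about 100 ng of RNA, use a single low-input method for both genotypes. Then rank the changes that survive, and confirm neuronal expression in tissue sections before breeding.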